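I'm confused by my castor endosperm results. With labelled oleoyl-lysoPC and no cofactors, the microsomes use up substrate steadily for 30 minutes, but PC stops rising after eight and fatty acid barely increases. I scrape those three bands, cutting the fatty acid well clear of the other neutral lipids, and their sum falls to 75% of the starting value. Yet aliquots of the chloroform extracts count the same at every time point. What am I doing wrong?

Probably nothing. Constant chloroform counts suggest that the missing 25% is in lipids you aren't scraping. The candidates, likeliest first, are these:

1. Label is passing through PC into diacylglycerol, probably by headgroup exchange, and on into triacylglycerol. Castor microsomes can do this without added cofactors, and PC levels off when formation matches onward conversion.
2. LysoPC is going directly into another product, such as monoacylglycerol or, if you add substrate in ethanol, ethyl oleate. For the latter, dry the substrate and resuspend it in buffer.
3. Counts are being lost through streaking or poor recovery from silica. Check by spotting, scraping and counting a known amount of labelled PC.

Rerun your leftover extracts in hexane/diethyl ether/acetic acid (70:30:1) with acylglycerol, fatty acid and ethyl oleate standards. Include castor oil, because ricinoleate-containing lipids run well below their ordinary counterparts. Run a second plate in chloroform/methanol/acetic acid/water (85:15:10:3.5) to catch PA and PE. Image whole lanes, or scrape them in strips from origin to front, and compare the total with what you loaded.

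A product that rises after a lag probably comes through PC, whereas one rising from the start suggests a direct route. If diacylglycerol follows PC, add its counts and any in triacylglycerol to the PC counts, or you will underestimate how much PC was made. If whole lanes still fall short, add a little water or methanol to the silica before the scintillant and recount the next day.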